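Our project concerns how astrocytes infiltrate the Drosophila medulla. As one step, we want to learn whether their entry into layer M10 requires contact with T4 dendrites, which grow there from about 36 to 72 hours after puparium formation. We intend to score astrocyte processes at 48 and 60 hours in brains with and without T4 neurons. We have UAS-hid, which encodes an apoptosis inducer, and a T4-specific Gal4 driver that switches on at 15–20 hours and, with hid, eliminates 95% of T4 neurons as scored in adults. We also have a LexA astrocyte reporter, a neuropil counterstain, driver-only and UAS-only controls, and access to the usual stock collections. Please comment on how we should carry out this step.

Your result will be an amount of astrocyte signal inside M10 at 48 and 60 hours. For that to test a need for contact, T4 dendrites must be absent when the astrocytes arrive, the layer must be identifiable, and the ablation must not itself draw astrocytes in.

Losing T4 could thin M10, but other neurons also arborise there, so your counterstain should still let you locate it and score coverage relative to its size. The surviving 5% could support some local entry, but probably not normal infiltration across the whole layer. Gal4 and LexA act independently, so the reporter poses no obvious conflict.

The weaker link is that the 95% figure comes from adults. It tells you that the cells eventually die, several days after the driver switches on, but not that they are gone by 36 or even 60 hours. Gal4 must accumulate, Hid must overcome the cell's apoptosis inhibitors, and the remains must be cleared. Hid can kill within hours, which would fit your window, but I know that survival signalling through Ras and MAPK restrains it and that neurons differ in sensitivity. Many T4 cells could therefore grow dendrites, meet astrocytes and die afterwards. You would see normal entry and wrongly conclude that contact is unnecessary. Late death could also attract astrocytes, which are phagocytic in pupae. Neither parental control would reveal this.

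I consider that a substantial risk, though not an established failure, and it is cheap to settle. Before scoring astrocytes, add a stock UAS membrane marker to the ablation cross and examine M10 at 36, 48 and 60 hours beside marked controls, looking for both dendrites and debris. If the layer is essentially clear from 36 hours onwards, run your comparison as planned. If it is not, combine hid with reaper and proceed only when the same examination shows timely clearance.

With that established, normal entry would argue strongly against a need for T4 contact, while reduced entry would show dependence on T4 neurons without yet distinguishing contact from a secreted cue.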